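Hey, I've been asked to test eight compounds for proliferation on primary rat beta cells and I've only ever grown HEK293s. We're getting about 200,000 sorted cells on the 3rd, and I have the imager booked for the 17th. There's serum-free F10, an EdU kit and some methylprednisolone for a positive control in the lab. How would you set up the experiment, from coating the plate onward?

I'd run one 384-well imaging plate, fix it on the 15th and stain on the 16th. Unlike HEK293s, these cells barely divide and can't be expanded, so 3,000 per well gives you about 60 wells. That covers eight compounds at two doses in triplicate (1 and 10 µM if potency is unknown), six vehicle wells and six with 1 µM methylprednisolone. If the yield is low, drop a dose.

The day before, coat a black, clear-bottom plate with 804G conditioned medium if you can borrow some, or poly-D-lysine followed by 10 µg/mL laminin overnight at 4°C. Supplement the F10 with 0.5% lipid-rich BSA, 2 mM glutamine, 50 µM IBMX for survival, antibiotics and glucose to 10 mM final, since glucose supports both survival and division.

On the 3rd, spin gently (200 g, 5 minutes), count viable cells and seed in 50 µL, remixing often. Use the inner wells and fill those around them with PBS to limit evaporation. Start treatment on the 4th, keeping DMSO equal throughout and at most 0.1%. Don't start later than the 6th, because these cells can stop responding to the steroid within six days of plating while still looking healthy. Started early and kept on, it keeps working through your endpoint. Change half the medium on the 7th, 10th and 13th with fresh compound. Pipette slowly by hand, because these cells lift easily.

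Include 5 µM EdU from the 10th onward, as a short pulse would catch too few cells and long labeling covers both early and late responders. On the 15th, fix in 4% paraformaldehyde for 15 minutes, permeabilize and run the click reaction, then stain for insulin and with Hoechst. The plate will keep in PBS, dark at 4°C, if your booking slips. Rehearse the staining on HEK293s beforehand.

Image whole wells and score the percentage of insulin-positive cells with EdU, since stray fibroblasts can fake a hit. Count total beta cells too, to reveal toxicity. Expect a few percent labeling in vehicle and a clear rise with steroid; without that rise, negative results mean little. Confirm hits with a dose response on further isolations.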